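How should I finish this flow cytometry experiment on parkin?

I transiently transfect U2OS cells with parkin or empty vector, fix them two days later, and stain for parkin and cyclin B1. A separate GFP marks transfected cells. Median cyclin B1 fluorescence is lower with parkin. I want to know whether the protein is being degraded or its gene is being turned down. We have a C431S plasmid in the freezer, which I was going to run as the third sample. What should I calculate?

Make your third sample wild-type parkin with a nuclear export signal (NES) on its N terminus. This keeps the active site intact while moving the protein away from DNA. C431S can lose transcriptional repression as well as ligase activity, so even complete recovery of fluorescence could come from restored transcription. A cytometer cannot tell the difference any better than a blot, and you cannot assume another substitution is safer.

1. Run empty vector (EV), wild type (WT) and the NES fusion together.

2. Check location by microscopy and fractionation, since ordinary flow reports whole-cell signal. Nuclear/(nuclear + cytoplasmic) parkin should drop clearly, though seldom to zero.

3. Match abundance. The fusion may be expressed much more weakly, which would imitate lost function. Titrate the WT plasmid and compare cells with similar parkin staining. Another target that still falls helps show that the fusion works.

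4. From background-corrected cyclin B1 medians in GFP-positive cells, calculate R = (EV − NES)/(EV − WT). Include a DNA stain so that you compare the same cell-cycle phase. A value near zero supports repression. An intermediate value means mixed mechanisms or incomplete export. A value around one or higher means a cytoplasmic mechanism suffices. R is not the percentage degraded, because export can strengthen cytoplasmic degradation.

5. Sort the matched populations from an unfixed parallel sample by their corresponding GFP levels and run RT-qPCR. Any mRNA repression by WT should vanish with the fusion. If it does and protein still falls, both mechanisms probably operate.

6. Back up repression with promoter occupancy and a reporter lacking the binding site. Back up degradation with co-immunoprecipitation followed by ubiquitination or half-life measurements.

Support for this approach is narrow and comes from stable expression, so steps 2 and 5 must validate it in your transfections. The tag may alter ligase activity, and degradation occurring inside the nucleus would be lost along with repression.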